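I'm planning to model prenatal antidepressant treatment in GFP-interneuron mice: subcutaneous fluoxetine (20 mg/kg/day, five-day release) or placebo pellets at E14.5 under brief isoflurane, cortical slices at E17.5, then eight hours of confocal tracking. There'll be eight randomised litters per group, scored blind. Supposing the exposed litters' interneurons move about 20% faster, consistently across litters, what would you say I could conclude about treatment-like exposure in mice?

The first thing I'd weigh is whether the pellet gives treatment-like exposure. Your dose is far above the human dose per kilogram, but mice clear fluoxetine much faster, and 20 mg/kg/day should put drug plus norfluoxetine roughly around the upper clinical range. Release may be uneven, but it would take a sustained, severalfold excess to make this a toxicity model, which is unlikely. Too little reaching the embryos is less plausible still, since both compounds readily cross the placenta, accumulate in brain and block the serotonin transporter at low concentrations.

I also considered what the handling does. Isoflurane acts on GABA-A receptors, which influence interneuron migration, and implantation stresses the dam. However, the anaesthetic is brief and has cleared long before slicing, and both groups share the surgery, pellet matrix, GFP and laser exposure. These would have to interact strongly with fluoxetine to generate a 20% difference, and there is little reason to expect that.

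Slicing and incubation also remove the maternal drug supply and let serotonin escape, so could you be watching a withdrawal rebound? Fluoxetine and norfluoxetine are lipophilic and leave tissue slowly, making abrupt withdrawal unlikely. Gradual washout would more probably shrink the difference than create it, and you can compare early and late hours in the recordings you'll already have.

I'd therefore take the result at face value. You could conclude that maternal fluoxetine from E14.5 to E17.5, at a dose reasonably modelling the upper end of treatment, increases the migration speed of the labelled cortical interneurons by about 20%, as measured in slices. Maternal drug and metabolite levels at collection would let you state the exposure precisely. Whether the effect runs through the serotonin transporter, or changes where the cells finally settle, would be the next questions.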